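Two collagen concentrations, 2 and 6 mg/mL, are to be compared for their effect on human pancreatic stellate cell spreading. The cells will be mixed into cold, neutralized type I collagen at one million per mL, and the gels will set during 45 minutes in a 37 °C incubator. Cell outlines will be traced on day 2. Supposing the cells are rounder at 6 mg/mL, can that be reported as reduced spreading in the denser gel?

Start from how a round outline comes about. A cell is round when it leaves the pipette, and it stays round if it is resting, held back by its surroundings or too injured to spread. Shape therefore reports on the matrix as long as setting the gel has not itself disabled the cells.

That condition fails when human or mouse pancreatic stellate cells are cured inside gelatin methacryloyl with the photoinitiator LAP and 405 nm light. The pair halts division and kills many cells, which then pass for confined ones. Such cultures need two hours in 5 mM N-acetylcysteine, an antioxidant, followed by washing before embedding.

The injury requires both LAP and light. These collagen gels assemble through neutralization and warming, so the cells meet neither, and it follows that this source of roundness is absent at both concentrations.

Embed the cells directly, with no pretreatment. Calculate circularity as 4π × area / perimeter², average it per gel, and report higher values at 6 mg/mL as reduced spreading in denser collagen.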